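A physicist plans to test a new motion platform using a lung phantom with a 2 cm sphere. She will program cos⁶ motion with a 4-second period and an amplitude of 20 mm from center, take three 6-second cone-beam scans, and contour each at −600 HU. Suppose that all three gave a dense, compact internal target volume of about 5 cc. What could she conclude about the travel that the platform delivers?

Model answer: The obvious worry is that the scans missed part of the breath, but 6 seconds covers a 4-second cycle one and a half times.

What matters more is that the extent of a movement is being inferred from an image that favors wherever the object stays longest. A location needs evidence from many projection angles to reconstruct well. Fleeting locations lack it, and become faint distortions that fall outside the contour.

Here the sphere dwells at exhale, and the rest of its stroke is fleeting. The contour will understate the travel, inviting the conclusion that the platform barely moves. Agreement among repeats is no protection, since each has the same bias. Nor is density, since a contour confined to the dwell position is denser than the full envelope.

She could therefore conclude almost nothing about the travel. For this sphere and waveform, a 6-second scan matches the 4DCT maximum intensity projection up to 10 mm amplitude, and then collapses abruptly. From 15 mm it stays near 1.2 times the static 4.2 cc, which is 40% of the envelope or less. A perfect platform and a nearly stalled one would both give about 5 cc.

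To tell them apart, she should leave the program unchanged and acquire a 60-second scan or a 4DCT. Correct travel should give a volume approaching the swept 16.8 cc, whereas a stalled platform would still give a small one.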